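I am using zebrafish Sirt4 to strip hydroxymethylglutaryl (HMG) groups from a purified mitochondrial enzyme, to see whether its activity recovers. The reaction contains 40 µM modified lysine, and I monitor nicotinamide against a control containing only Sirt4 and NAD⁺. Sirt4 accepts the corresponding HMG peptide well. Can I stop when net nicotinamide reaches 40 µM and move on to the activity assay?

Nicotinamide leaves NAD⁺ before the acyl group leaves lysine, so its release does not establish deacylation. HMG peptide, despite being a good substrate, provokes Sirt4 into unproductive NAD⁺ hydrolysis. Roughly 40% of the signal represents product, whereas acetyl peptide gives about one for one. A substrate-free control misses this roughly 2.5-fold overcount because the substrate induces it. You could therefore stop with much of your protein still modified.

That percentage has little evidence behind it even for peptides, so determine your own for this enzyme and whole protein.

1. Take matched samples at the start and several later times.
2. Measure nicotinamide in one portion. Quench and digest the other, then quantify modified and unmodified sites by LC-MS against standards.
3. Confirm that modified sites lost equal unmodified sites gained.
4. Compute f = sites deacylated / net nicotinamide. An acetyl peptide control should approach 1; otherwise, check calibration and recovery.
5. If f is constant, follow progress as f × nicotinamide.

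Verify removal directly in the final sample before interpreting its activity.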